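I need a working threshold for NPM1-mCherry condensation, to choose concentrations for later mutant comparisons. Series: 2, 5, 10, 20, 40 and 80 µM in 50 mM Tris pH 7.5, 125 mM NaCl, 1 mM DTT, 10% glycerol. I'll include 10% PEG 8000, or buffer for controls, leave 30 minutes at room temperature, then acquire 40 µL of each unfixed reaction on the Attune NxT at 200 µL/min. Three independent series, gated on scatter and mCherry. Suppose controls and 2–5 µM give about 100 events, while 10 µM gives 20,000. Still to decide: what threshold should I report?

An event in this assay is a particle that scatters enough light and carries enough mCherry to pass the gate. Dissolved protein gives a steady background, so without condensation the counts should stay near baseline or drift gently upwards. Here they rise 200-fold on doubling the protein. The low counts at 2–5 µM exclude PEG particles as the source, and the buffer controls exclude aggregates carried in with the stock. PEG-induced aggregates could also pass the gate, so counts alone do not establish liquidity, but droplets are the expected form of NPM1 under these conditions.

The main concern is that the instrument might dissolve or fragment unfixed droplets. To shift the threshold, it would have to erase nearly all those at 5 µM while sparing thousands at 10 µM. The sample travels largely in its own PEG-containing buffer and meets the focusing fluid in laminar flow only briefly before detection, leaving little time for PEG to diffuse away. Shear could alter sizes and counts, but is unlikely to create or hide so large a step. Coincidence is also minor at the onset: 40 µL takes 12 seconds, giving about 1,700 events per second, well within the instrument's capacity.

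Very small assemblies at 5 µM could fall below the gate. That matters for a thermodynamic saturation concentration, but much less for a working threshold measured with a fixed incubation and fixed settings, especially when 5 µM shows no excess over background.

The threshold to report is therefore between 5 and 10 µM, with 10 µM the lowest tested concentration giving detectable condensation in this buffer with 10% PEG 8000 after 30 minutes at room temperature. For the mutants, 5, 10 and 20 µM would bracket the wild-type onset, and 20 µM is a sensible single concentration for reliable condensation.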